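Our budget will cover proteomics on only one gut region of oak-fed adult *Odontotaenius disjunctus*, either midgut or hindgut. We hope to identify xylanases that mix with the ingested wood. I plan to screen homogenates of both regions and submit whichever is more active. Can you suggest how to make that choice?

A homogenate's reading adds enzymes from the contents to enzymes in or on the wall. In your beetle, the wall fraction puts the midgut on top, although only about a fifth of midgut activity is recovered in the contents. Your screen would therefore select the poorer luminal sample.

Slit the segments and the peritrophic membrane, collect fluid and wood together, and sum soluble and particle-extracted xylanase per gram of beetle. Record walls separately. Choose on the contents, and budget for the combined hindgut contents, wood included, which clearly lead for xylanase.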